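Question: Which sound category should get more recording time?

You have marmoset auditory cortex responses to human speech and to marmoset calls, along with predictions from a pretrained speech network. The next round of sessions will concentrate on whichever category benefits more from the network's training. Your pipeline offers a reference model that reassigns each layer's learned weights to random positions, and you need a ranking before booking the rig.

The natural first move is to subtract that reference score in each category and choose the larger gap. However, permuted weights can destroy information that an untrained network would keep, and the loss depends on the stimuli. A category could win simply because the reference handles it badly.

Build the architecture afresh with default initialization and several seeds. Retain the fixed preprocessing, but import no learned weights or normalization statistics. For each category, fit the same regression with the same lags to the network's input. The fresh early layers should score about as well. If they do much worse, check for saturated or silent units.

Now rank the categories by trained minus fresh score. Beside each, show a spectrogram baseline chosen on validation data from candidates including log-mel and cochleagram features. Also calculate fresh minus permuted, which is the part of the original gap caused by the reference. There is little direct evidence on how large this is across architectures, so measure it for both categories before allocating sessions.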